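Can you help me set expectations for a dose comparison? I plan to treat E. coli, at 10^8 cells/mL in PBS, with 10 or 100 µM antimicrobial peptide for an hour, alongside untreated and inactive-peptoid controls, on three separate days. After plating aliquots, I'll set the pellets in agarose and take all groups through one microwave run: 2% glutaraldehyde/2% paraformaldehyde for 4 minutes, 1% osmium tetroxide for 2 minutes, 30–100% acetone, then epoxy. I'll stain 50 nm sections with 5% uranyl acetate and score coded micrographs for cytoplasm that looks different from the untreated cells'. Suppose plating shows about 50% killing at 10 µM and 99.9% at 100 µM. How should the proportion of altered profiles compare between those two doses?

I start by asking whether a fixation method developed largely for animal tissue suits these cells. It relies on reagents penetrating quickly and on there being enough protein to crosslink. E. coli has an extra envelope barrier, but aldehydes cross it readily, and its cytoplasm is thin and protein-rich. With small agarose blocks, the short microwave steps seem reasonable.

Could processing create the difference? Chemical fixation and acetone can clump the bacterial nucleoid, and permeabilized cells may lose material more readily. To overturn the comparison, though, processing would have to alter most cells regardless of dose, or erase the damage at the higher dose. All groups share one run, and general artifacts would appear in the untreated and inactive-peptoid cells. An artifact confined to damaged cells would still track peptide injury. It would limit what I could say about the cytoplasm's native appearance, but leave the ranking intact.

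I also wonder whether the sections represent the population that was plated. Completely lysed cells might not pellet, enriching for survivors. But at 99.9% killing, about 999 of every 1,000 dead cells would have to vanish before survivors made up half the profiles. Peptide-killed bacteria usually remain as recognizable bodies, and loss on that scale would leave almost no pellet. I would simply count empty envelopes as altered.

So I expect a clearly higher proportion of altered profiles at 100 µM. As a rough estimate, 10 µM should give a mixture with around half altered, while 100 µM should give most or nearly all altered, against a low control background. That is about a twofold difference, even though survivor counts differ 500-fold. I would not expect an exact match to plating, because a thin section can miss localized damage, and loss of colony formation does not always coincide with visible change.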